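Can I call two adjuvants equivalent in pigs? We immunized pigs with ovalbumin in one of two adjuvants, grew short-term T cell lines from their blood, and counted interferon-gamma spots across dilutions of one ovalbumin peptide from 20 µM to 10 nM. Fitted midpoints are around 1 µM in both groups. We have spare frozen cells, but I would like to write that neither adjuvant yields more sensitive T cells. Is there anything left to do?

Thaw the spare cells, because matching midpoints show only that the bulk of the responding cells behave alike. Each pig's line contains many clones. If one adjuvant recruited a small, highly sensitive set, you would see a low ledge of spots continuing beyond your last dilution, with almost no change in EC50.

Repeat the assay on equally expanded lines, continuing in tenfold steps to 10 pM. Use several medium-only wells and enough cells to detect a few percent of the peak. Set the scoring rule in advance: walk down from the highest dose and record the last one that has both twice the background count, before subtraction, and about five extra spots. Compare those values between adjuvants with a Mann–Whitney test, counting pigs that never turn negative as ties.

An adjuvant could simply produce more responding cells, and doubling the response can move your cutoff dose about twofold. Check for similar backgrounds, then normalize each pig to its own peak and see whether the ledge remains.

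The evidence behind this is sparse and comes from human cells, so your pigs may show no ledge. Confirm any you find on fresh plates.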